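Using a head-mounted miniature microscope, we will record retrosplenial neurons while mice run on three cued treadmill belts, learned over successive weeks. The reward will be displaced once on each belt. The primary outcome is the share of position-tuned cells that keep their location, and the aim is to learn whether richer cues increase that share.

Cue richness will be compared within each position in the training sequence, with belt order counterbalanced. In hippocampal CA1, one tactile-belt setup yields more reward following on a second belt despite matched training, though results elsewhere are mixed. A similar shift in cortex could pass for a cue effect.

We will check by testing after equal laps per belt and comparing each mouse's stationary, intermediate and reward-following shares across the sequence. If later belts favour the reward, the primary cue comparison will use first belts only.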